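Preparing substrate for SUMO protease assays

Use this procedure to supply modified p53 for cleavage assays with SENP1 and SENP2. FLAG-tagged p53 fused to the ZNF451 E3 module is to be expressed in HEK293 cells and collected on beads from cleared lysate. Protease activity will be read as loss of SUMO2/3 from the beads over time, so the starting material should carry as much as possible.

1. Omit MG132 by default. Rather than boosting the SUMO2/3 signal on fusion prepared this way, 20 µM for 4 hours reduces it.
2. Before your first large batch, treat one dish with MG132 and one with vehicle, because proteasome inhibition gives different answers in different labs.
3. Immunoprecipitate both, blot, and divide SUMO2/3 signal by FLAG signal. This separates the degree of modification from protein yield.
4. Add MG132 to production dishes only if it increases that value. If it doesn't, scale up without it.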